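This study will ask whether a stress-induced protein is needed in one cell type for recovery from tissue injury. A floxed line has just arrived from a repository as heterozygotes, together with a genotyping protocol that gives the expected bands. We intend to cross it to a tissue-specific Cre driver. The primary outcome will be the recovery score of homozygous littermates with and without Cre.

The primary comparison will proceed only after the allele is validated. An insertion that disables the gene leaves both arms deficient and can erase a real effect despite correct genotyping. For example, Atf4 MGI:4360510 reportedly behaves as a null without Cre through disruption of its first splice donor, although evidence is limited to one colony.

1. We will sequence every insertion junction and align it with the wild-type gene.
2. We will intercross Cre-free heterozygotes, test the weaned homozygote fraction against 25%, and record survival and known knockout traits.
3. As the decisive test, we will measure protein in injured target tissue from homozygous and wild-type littermates, confirming injury with an independent marker. Retained expression will be the homozygote signal divided by the wild-type signal, each corrected for background and loading.

Expression within wild-type variation, normal phenotypes and protein loss after Cre will permit the planned analysis. Intermediate expression will add wild-type controls to every experiment. Expression near zero will require another validated allele or targeted knockdown. Blank wild-type samples will prompt assay troubleshooting.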